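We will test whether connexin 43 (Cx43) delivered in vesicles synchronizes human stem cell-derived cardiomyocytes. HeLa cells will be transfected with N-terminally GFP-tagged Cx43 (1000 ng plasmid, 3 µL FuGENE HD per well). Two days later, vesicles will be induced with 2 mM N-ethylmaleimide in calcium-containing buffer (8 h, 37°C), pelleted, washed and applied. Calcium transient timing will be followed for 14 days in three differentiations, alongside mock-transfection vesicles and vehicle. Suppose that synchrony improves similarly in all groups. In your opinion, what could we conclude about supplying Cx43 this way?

A null result tests the idea only if working Cx43 reaches the junctions between cardiomyocytes, so the protein needs following from the start. In HeLa cells it is made with GFP on its N-terminus. That short segment normally folds into the pore and helps control gating, and a 27 kDa protein attached there is expected to prevent normal conduction. The fusion may still reach the surface and form fluorescent plaques, so green signal would not establish function. Wild-type HeLa cells supply little untagged Cx43 to compensate. This defect would affect essentially every molecule supplied, which is enough to explain the whole result.

Next, only protein at the plasma membrane can enter the blebs, leaving the ER, Golgi and lysosomal pools behind. That share then spends eight hours in N-ethylmaleimide, which irreversibly alkylates free cysteines. The extracellular docking cysteines are largely protected as disulfides, so further damage is possible but less certain than the effect of the tag. Washing removes most free reagent without reversing any modification.

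After pelleting, which loses some smaller vesicles, the remainder may stay on the cell surface, be washed away, enter lysosomes or fuse. Only fusion would put Cx43 where it could join two cardiomyocytes. It would then face turnover with a half-life of a few hours, so a single dose would contribute little directly over most of the 14 days. Meanwhile, the cells make their own Cx43 and tend to synchronize as they mature, which readily explains improvement with vehicle.

The supportable conclusion is only that this preparation added no detectable benefit. It says almost nothing about supplying functional Cx43, because probably little or none was supplied. The experiment should use untagged or C-terminally tagged Cx43, with dye coupling confirmed in the donors and channel activity checked after vesicle induction. Delivery to junctions should then be verified and synchrony measured within the first hours and days.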